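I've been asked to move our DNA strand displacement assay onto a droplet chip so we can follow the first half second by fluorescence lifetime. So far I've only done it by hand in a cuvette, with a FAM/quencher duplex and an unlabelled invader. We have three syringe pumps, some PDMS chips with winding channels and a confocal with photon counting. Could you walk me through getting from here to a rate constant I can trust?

Use channel position as your clock, with invader in excess.

- Get a reference rate in the cuvette at low nanomolar concentrations, matching buffer (pH 8) and temperature. Start with 150 mM NaCl, including in both aqueous inlets, since low salt can distort DNA decays in perfluorodecalin/perfluorooctanol droplets, probably through the interface. Other oils need checking.
- Feed duplex and invader at about 1 µL/min each, with fluorinated oil and 2% surfactant at 4 µL/min, into hydrophobic channels.
- Aim for 100 nM duplex and 2 to 20 µM invader after mixing, assuming a toehold of six or more bases.
- Record ten positions, converting distance to time with measured droplet speed. Exclude the mixing zone, located by quenching fluorescein with iodide.
- Check that unreacted and fully displaced controls match their cuvette decays along the channel. If not, raise salt in both formats, then try another surfactant.
- Fix lifetimes from those controls, then fit the released amplitude against time, because average lifetime is not proportional to conversion.

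Plot observed rate against four invader concentrations. The slope is your rate constant, and should match the cuvette. A plateau suggests mixing or branch migration is limiting.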